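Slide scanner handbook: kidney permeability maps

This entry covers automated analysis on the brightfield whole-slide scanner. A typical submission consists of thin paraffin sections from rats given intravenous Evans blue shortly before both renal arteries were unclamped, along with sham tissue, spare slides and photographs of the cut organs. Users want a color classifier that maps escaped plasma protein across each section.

1. Request albumin immunohistochemistry with peroxidase quenching and no-primary controls. Leaked dye can be invisible in these sections, so a blue threshold would mostly select blood.
2. Train the classifier on brown tubular lumens and diffusely brown cytoplasm. Exclude vessels and small droplets, which also stain normally.
3. Scan an unstained neighboring section to map reflow, since blue red cells arrived after injection.
4. Judge overall leak from the photographs, where dye remains visible.
5. Compare the paired scans, because support for this blind spot is only qualitative.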